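A malaria researcher would naturally assume that engineered parasites are normal while kept on the drug that maintains a transport protein's expression. I read that their transport can already be impaired, possibly through incomplete expression. Withdrawing the drug then changes little, and the protein seems dispensable. Two conditions can agree because both are compromised.

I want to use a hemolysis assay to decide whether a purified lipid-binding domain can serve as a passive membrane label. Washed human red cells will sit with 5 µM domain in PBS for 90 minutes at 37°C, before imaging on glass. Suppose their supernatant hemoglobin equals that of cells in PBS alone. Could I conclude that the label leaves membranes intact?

I'd be inferring health from a tie, and a tie conceals injury whenever the reference is injured as well. My PBS cells stand where the drug-maintained parasites do, except that my two groups could be harmed by different things. Protein-free buffer can lyse washed cells. The domain might prevent that, probably by coating surfaces, while rupturing some cells itself. I'd then be imaging with a damaging probe that I believed passive.

All I could say is that lysis didn't exceed buffer, and activity up to about the size of that background could be hidden. I need 5 µM bovine serum albumin in the same PBS as my zero, plus a mass-matched control because the domain is small. I'll include time-zero and full-lysis samples, and express the domain's excess over albumin as a percentage of full lysis minus albumin.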